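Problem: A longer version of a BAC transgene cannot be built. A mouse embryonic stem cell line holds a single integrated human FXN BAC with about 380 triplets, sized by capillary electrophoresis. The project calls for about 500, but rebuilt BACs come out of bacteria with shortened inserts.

Remedy: Lengthen the integrated copy. Electroporate wild-type Cas9 protein with one guide that cuts unique sequence about 15 bp outside the repeat. Do not substitute a nickase to protect the flanks, because nicking expands C9orf72 repeats but may do nothing at FXN. Cutting leaves most tracts intact and adds roughly 100–240 triplets in about 3% of clones. Size 200–300 colonies by PCR, then verify larger alleles and their flanks with long reads. Evidence is sparse and laboratories report mixed results, so check the yield on one plate first.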